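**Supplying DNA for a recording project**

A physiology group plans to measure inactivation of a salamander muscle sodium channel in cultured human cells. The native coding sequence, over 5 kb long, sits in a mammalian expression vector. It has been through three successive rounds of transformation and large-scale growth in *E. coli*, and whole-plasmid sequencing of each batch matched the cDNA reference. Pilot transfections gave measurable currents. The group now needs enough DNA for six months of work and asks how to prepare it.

Grow the existing plasmid under the same conditions, purify it, and check the new batch by digestion and full sequencing.

Some long sodium channel genes delete or rearrange in bacteria, even after ordinary codon optimization. Those are candidates for resynthesis with DNA as different from the original as the protein sequence allows. This construct, however, has come through repeated transformation and growth with its sequence intact, so there is no instability to cure. Many sodium channel genes propagate without special recoding, and redesigning this one would only add cost and delay.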